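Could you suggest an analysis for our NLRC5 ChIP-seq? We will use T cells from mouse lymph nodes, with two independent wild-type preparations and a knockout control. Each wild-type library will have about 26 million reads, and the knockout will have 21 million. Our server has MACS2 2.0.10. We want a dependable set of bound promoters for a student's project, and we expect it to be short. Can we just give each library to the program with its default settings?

Yes, use each library whole. This version of MACS2 does lose real NLRC5 sites when it is given a very deep ChIP library, of over 300 million reads, with a much shallower knockout. That situation calls for comparing the full call with calls on random subsets of 30 million reads. Your ChIP libraries will have 26 million each, and default calling works for NLRC5 in the low tens of millions. Whether the loss comes from unequal depths or from absolute depth, you have neither condition.

1. Check read quality and align all three libraries to the same mouse assembly, with the same filters. This keeps processing differences from looking like binding.

2. Call each wild-type library separately against the knockout, using all its reads. For the first, run `macs2 callpeak -t wt1.bam -c ko.bam -f BAM -g mm -q 0.05 -n wt1`, and then repeat for the second. The knockout accounts for signal that the antibody brings down without NLRC5.

3. Compare the coordinates of the two lists. Peaks found in both independent preparations are your best-supported sites.

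4. Leave the threshold alone if the only complaint is that the list is short. NLRC5 binds few places, so a very short list need not mean that q = 0.05 is too strict.

5. View the wild-type and knockout tracks at likely targets, such as the MHC class I promoters, because weak sites can go uncalled.

6. Use ChIP-qPCR against the knockout for any doubtful site that matters to the project, including one called in only a single preparation.

7. Assign the supported peaks to promoters, and record the software version, settings and read counts.

Go ahead with the default calls on the whole libraries, and give your student the promoters that the replicates or qPCR support.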